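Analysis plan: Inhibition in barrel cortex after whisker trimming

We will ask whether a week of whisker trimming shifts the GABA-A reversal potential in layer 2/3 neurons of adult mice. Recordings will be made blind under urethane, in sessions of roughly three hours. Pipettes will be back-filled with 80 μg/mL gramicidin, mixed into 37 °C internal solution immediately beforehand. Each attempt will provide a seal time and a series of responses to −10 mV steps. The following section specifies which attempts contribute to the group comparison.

Series resistance (MΩ) will be calculated as 10 divided by peak transient current (nA). Acquisition will begin at a plateau below 100 MΩ. Attempts exceeding that value 10 minutes after sealing will be terminated and the pipette replaced.

This preparation perforates quickly, and patches missing that deadline reportedly remain unusable. A conventional 30–60 minute allowance would therefore forfeit 20–50 minutes per failure.

Because the limit derives from experience alone, we will plot all early attempts. Frequent failures will prompt fresh solution. We will extend the limit only if successes cluster near it and slower patches prove usable.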